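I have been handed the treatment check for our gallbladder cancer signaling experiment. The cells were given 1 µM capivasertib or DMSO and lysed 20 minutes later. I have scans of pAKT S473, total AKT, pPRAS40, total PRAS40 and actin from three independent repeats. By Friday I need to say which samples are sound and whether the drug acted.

Can I expect total AKT to match between lanes? It can fall when cells sit in an ATP-competitive inhibitor for many hours, as with a day in 25–50 µM capivasertib. Under those conditions, requiring a constant band would fail good samples. These cells had only 20 minutes at a low dose, so I have no reason to expect the drug to have depleted the protein. The ordinary analysis applies.

I will confirm that the scans are unsaturated and that actin and both total proteins are comparable across each pair. If one total AKT band is weak, I will look for a loading or transfer fault and rerun that sample.

Next I will calculate pPRAS40/total PRAS40 and pAKT/total AKT, and divide each treated ratio by the DMSO ratio from the same repeat. A consistent fall in PRAS40 phosphorylation will be my evidence that the drug acted. Higher pAKT would fit as well, since capivasertib usually raises it while blocking the kinase. I will report all three repeats with their mean and spread.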